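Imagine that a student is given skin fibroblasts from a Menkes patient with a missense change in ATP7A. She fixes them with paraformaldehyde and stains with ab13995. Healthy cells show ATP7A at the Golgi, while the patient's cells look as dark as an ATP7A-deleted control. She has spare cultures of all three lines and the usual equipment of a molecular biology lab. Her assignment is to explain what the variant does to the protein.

**1. Most people would first run qPCR, then conclude that the protein is degraded if the mRNA amount is normal. What is wrong with that?**

It assumes that the protein is missing, which she has not shown. Close to a third of missense lines that stay dark in this assay have a normal Western band. Nor does normal mRNA show that protein is there. Among dark lines with normal transcript amounts, exon skipping with no detectable protein is roughly as frequent as a normal band. She would have two results and still not know whether the cells contain ATP7A.

**2. Which experiment should come first, and how is it done?**

She should blot the patient's cells next to the healthy and deleted cells. She loads 25 µg of each lysate, transfers the proteins and incubates overnight at 4 °C with ab13995 diluted 1:1,000 and anti-GAPDH diluted 1:5,000. The healthy lane shows the normal amount, the deleted lane shows what absence looks like, and GAPDH confirms comparable loading.

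**3. What should she do with each possible outcome?**

A weak or absent band sends her to the RNA. She quantifies it and sequences RT-PCR products spanning the mutated exon, comparing with healthy cells, which omit exon 10 from some transcripts. If both amount and splicing are normal, she can blot cultures grown at 30 °C and 37 °C, or treated with and without bortezomib at about 20 µM for 20 hours. More protein after cooling or bortezomib supports instability, whereas no rise leaves the cause unexplained.

A normal band excludes protein loss. Dispersal from the Golgi is one unproven explanation for the dark cells, so she should try fractionation or surface labelling before naming any trafficking defect. For that outcome, her report should read "protein present, location unresolved".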